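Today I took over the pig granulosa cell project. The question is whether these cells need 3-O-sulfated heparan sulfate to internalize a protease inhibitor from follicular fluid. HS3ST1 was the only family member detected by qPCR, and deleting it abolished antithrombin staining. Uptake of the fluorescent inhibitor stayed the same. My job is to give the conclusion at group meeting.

My first thought was to rule out 3-O-sulfation, but that was wrong. Antithrombin overlooks some 3-O-sulfated motifs, and those can be present even when transcripts are undetectable. Perhaps three-quarters of the total could still be there, although that estimate rests on little evidence and may not transfer to pigs. To find out, I need isotope-standardized LC-MS/MS of both genotypes, including the tetrasaccharides that resist lyase digestion. Meanwhile, my slide will say, "HS3ST1-dependent, antithrombin-binding sites are dispensable for uptake. We have not tested other 3-O-sulfated structures."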